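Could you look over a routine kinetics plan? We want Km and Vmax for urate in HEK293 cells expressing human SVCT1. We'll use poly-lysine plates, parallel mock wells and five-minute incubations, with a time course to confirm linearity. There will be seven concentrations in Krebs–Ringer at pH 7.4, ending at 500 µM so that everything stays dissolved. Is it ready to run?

People usually ask whether five minutes gives an initial rate, but your time course covers that.

What catches my eye is that the buffer has set your upper limit, regardless of where the protein saturates. We often accept such limits because the alternative seems sure to damage activity, when that damage has only been assumed.

Your series ends at about a third of the roughly 1.5 mM Km estimated in alkali, so it may bend too little to separate Km from Vmax. Going to pH 10 would triple the range. You might expect dianion formation and stress to cost more than half the signal, yet five-minute SVCT1 urate uptake is about the same there as at pH 7.4. Nobody knows why, and small differences haven't been excluded.

So add one pilot. Measure clearance of 10 µM labelled urate at both pH values, matching sodium and buffering the alkaline medium with 20 mM CAPS. Subtract the mock value for each. If the ratio is close to one and the monolayers are intact, move the series to pH 10, confirm linearity there, and extend it to 1.5 mM. Even then Km will be loosely bounded, so give its interval and state that it applies at pH 10.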